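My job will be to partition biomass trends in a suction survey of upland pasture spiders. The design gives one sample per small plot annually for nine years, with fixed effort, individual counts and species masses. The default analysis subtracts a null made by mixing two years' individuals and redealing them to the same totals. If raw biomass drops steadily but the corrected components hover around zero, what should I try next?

More permutations or more plots would be my reflex. But the amount being subtracted is itself computed across the change, and when a correction absorbs the signal, extra precision just estimates the wrong remainder more closely. Each redeal would give the later year its reduced number of spiders. An even decline would therefore be subtracted in full, and I could abandon a real trend as undetectable.

So I would change where the noise estimate comes from. Within each plot-year, I'll draw a Poisson number with a mean of half the count, put that many random spiders into A and leave the rest in B, redrawing if one is empty. The two partitions between A and B become my zero-year controls. Between years I'll compare A with A and B with B, since whole samples miss fewer species and wouldn't be comparable. Then I'll regress each component on lag, controls included, and refit without them to see whether the trend survives.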